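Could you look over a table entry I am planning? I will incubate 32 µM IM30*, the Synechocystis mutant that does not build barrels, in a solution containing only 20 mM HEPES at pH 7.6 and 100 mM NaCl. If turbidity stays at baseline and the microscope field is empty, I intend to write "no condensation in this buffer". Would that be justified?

Yes, it would. A negative is misleading when an assembled oligomer, such as wild-type IM30, aggregates under crowding and is never retested in disassembled form. Your protein is already disassembled, and your buffer contains no crowder. IM30* needs a crowder even at high protein concentrations, so a clear sample is the expected result, and adding urea would serve no purpose. Take your 350 nm reading at five minutes and inspect the slide at fifteen. If both are blank, make the entry as worded, with the buffer composition beside it.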